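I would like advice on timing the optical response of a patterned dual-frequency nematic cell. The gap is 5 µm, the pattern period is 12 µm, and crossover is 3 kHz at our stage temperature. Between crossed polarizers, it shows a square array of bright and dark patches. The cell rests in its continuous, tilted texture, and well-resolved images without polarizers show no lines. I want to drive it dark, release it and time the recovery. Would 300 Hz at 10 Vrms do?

Yes, use the direct drive. Low frequency alone becomes unreliable when the job is to erase a metastable disclination network, which can partly re-form after release. Such a network first needs destabilizing with a downward sweep through crossover. Your cell, however, starts in the continuous texture with no lines. Its square array is the optical appearance of a smoothly varying director, so there is no network to break up.

Record the resting intensity between crossed polarizers, then apply 300 Hz at 10 Vrms. That is well below crossover, so the dielectric anisotropy is positive and the bulk director will turn toward the field. Wait for transmission to reach a low plateau. Some light may still leak through because the layers next to the plates remain anchored.

Switch to zero volts and record the intensity until it settles. Report a defined interval, such as the time to come within 10 percent of the final value and stay there, and repeat at constant temperature. The returning patches are the normal elastic recovery you want to measure.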